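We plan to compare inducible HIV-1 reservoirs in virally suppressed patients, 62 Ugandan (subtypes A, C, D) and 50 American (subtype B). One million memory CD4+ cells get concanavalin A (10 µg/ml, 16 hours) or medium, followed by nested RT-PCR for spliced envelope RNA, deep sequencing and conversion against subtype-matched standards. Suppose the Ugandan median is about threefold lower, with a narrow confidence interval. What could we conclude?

My first question is whether concanavalin A could wake latent virus less efficiently in one cohort. A single round of stimulation reaches only some proviruses, and immune history or viral promoter differences could shift that fraction. But this is a strong, broad stimulus acting through T cell receptor signalling, and all these subtypes respond to the resulting NF-κB and NFAT activity. To explain the whole gap, it would have to work only a third as well in Ugandan cells at the same dose and duration. I think a modest difference is plausible, but one that large is unlikely. Activation markers and a second stimulus on a subset would check it.

I also wonder about primer mismatches undercounting non-B viruses. That could be large, but subtype-matched standards should absorb most of the systematic difference, leaving mainly variation between patients.

So I would conclude that the Ugandan cohort has about a threefold smaller inducible reservoir in blood, measured as cells expressing spliced envelope RNA per million memory CD4+ cells. I wouldn't extend that to total or replication-competent virus. Nor could I attribute it to subtype, which here travels with host genetics, coinfections and possibly sex and treatment history.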